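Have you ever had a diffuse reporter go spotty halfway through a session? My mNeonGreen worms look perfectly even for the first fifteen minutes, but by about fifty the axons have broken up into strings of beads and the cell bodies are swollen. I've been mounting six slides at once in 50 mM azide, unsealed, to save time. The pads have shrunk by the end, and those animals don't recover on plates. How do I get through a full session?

Beaded axons and swollen cell bodies are classic signs of dying neurons. Your worms are almost certainly being injured by long exposure to strong azide, made worse as the pads dry and concentrate it. Mount one slide at a time and finish it within about fifteen minutes.

- Keep the waiting worms on food, and save time by making the pads ahead and storing them in a humid box.
- Drop to 10 mM azide, or use 5 mM levamisole in M9, which spares respiration. Allow a few minutes for either to work.
- Use fresh, fairly thick 3 to 5% agarose pads, and seal the edges with VALAP or petroleum jelly. Sealing limits oxygen, so keep worm numbers low and avoid carrying over bacteria.
- If you need an hour on one animal, try 0.1 µm polystyrene beads on a 10% agarose pad without azide, or a perfused microfluidic chip.

To check the new setup, image one slide at 0, 15, 30 and 60 minutes, then recover the worms onto a plate. Smooth axons and animals that crawl away define your safe window. If beading appears only where you have been imaging, reduce the light too.

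Exclude the late images you already have. The early ones are probably fine for morphology, though azide affects transport and other energy-dependent processes within minutes.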